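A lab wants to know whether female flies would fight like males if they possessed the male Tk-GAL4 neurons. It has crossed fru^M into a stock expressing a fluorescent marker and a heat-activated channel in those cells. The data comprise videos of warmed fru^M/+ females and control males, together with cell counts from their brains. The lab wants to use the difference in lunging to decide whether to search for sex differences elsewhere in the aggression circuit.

Most people would subtract female lunges from male lunges and assign the remainder to the rest of the circuit. Consider, though, how each score arises.

Lunging depends on the neurons available to activate and on everything they act through. The subtraction isolates the second factor only if the first is matched.

The available neurons depend in turn on both fru alleles. A fru^M/+ female has an incomplete set, whereas a fru^M/fru^4-40 female and a +/fru^4-40 male have full sets. All three carry one FruM-producing copy, so matching copies does not match neurons.

It follows that the useful contrast is:

Gap = mean lunges of +/fru^4-40 males − mean lunges of fru^M/fru^4-40 females.

To obtain it, introduce the deficiency into the activation stock and repeat the cross. Include +/+ and fru^M/fru^4-40 males to reveal allele effects, plus females without fru^M. Restrict expression with Otd-nls:FLPo if necessary, because the hypomorphic fru^FLP changes the allele pair again. Confirm matching counts and projections before scoring behavior.

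Expect females still to lunge far less. With anatomy matched, that gap justifies looking beyond these cells' number and gross shape.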